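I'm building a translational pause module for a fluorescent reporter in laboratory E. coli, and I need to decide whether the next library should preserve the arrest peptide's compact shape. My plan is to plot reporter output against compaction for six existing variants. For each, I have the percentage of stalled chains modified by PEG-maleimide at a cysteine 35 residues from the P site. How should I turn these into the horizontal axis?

The natural first move is to use the unlabelled percentage as a compaction score. That could flip your trend and misdirect the library. Position 35 can be exposed even in compact chains, and exposed cysteines reach a different maximum in each variant. Expect differences of up to about twofold, sometimes with extended chains lowest. Reversing the score won't help, since compact chains can label poorly too. Your axis should be the number of residues protected.

1. Make single-cysteine versions of every variant at about 20, 25, 30, 35, 40 and 45 residues. The sites at 25 and 30 may separate them best, but you need both a protected floor and an exposed plateau, so add positions if either is missing.

2. Include a known compact reference and an extended one, such as a variant with a compaction-blocking proline. Experience with this approach comes from one peptide, so your own calibration matters.

3. Isolate the complexes and give them all 1 mM of 5 kDa PEG-maleimide for two hours on ice. Quench, precipitate peptidyl-tRNA and run the gel. Subtract background and compute f = shifted/(shifted + unshifted).

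4. Divide every f by the plateau of the same variant. This matters most, because it removes the differences in maximum labelling. Find the two positions between which the ratio crosses one half.

5. Release the chains with RNase and confirm that protected sites now react. Labelling of only about half is not a failure.

6. Plot each crossing as an interval on your horizontal axis. Larger distances mean more compaction, whether from a local helix or a generally shortened chain.

7. Measure arrest separately for each variant, and compare it and reporter output with those intervals.

Favour compaction in the library if it tracks the pausing you need. Still screen the library for arrest, since an extended variant can stall and a compact one can stall weakly.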